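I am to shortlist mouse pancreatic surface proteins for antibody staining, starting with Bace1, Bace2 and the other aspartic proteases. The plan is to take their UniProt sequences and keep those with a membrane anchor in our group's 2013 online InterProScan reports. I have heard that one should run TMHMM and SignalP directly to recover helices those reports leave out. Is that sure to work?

Yes, running them directly finds the missed segments. Experience with BACE proteases is that the online service of that period dropped terminal helices when a query exactly matched a UniProt entry. Mine come straight from UniProt, so trusting the reports could cost me the very proteins I want to stain.

I will put every full-length candidate through both programs. A helix at the N-terminus may just be a signal peptide, so I will compare it with the SignalP call. Proteases with a C-terminal helix past the catalytic domain go on the shortlist.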